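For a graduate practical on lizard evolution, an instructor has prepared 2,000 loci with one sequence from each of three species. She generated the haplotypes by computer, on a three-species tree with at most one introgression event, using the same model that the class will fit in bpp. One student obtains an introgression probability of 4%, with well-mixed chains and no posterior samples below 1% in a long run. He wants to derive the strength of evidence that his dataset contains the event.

At each locus, a recipient lineage traced back to the event enters the donor population with probability φ. Lineages then coalesce, and mutations accumulate along the resulting gene tree. Setting φ=0 gives the model without introgression.

Bayes' theorem says that the posterior probability of a region, divided by its prior probability, equals its average likelihood relative to that of the whole model. Letting the small region φ<ε stand for no introgression and inverting gives

B ≈ Prior(φ<ε)/Posterior(φ<ε).

With a uniform prior and ε=0.01, the numerator is 0.01. B therefore exceeds 100 when less than 0.0001 of the posterior lies below ε.

For real species represented by single sequences, such a weak signal can depend on omitted species and unmodelled gene flow. One would vary both and include an all-species run. Here, however, the generating model is the fitted model. No other lineages or events exist, and the sequences are true haplotypes.

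The student can use the ordinary calculation. Provided his effective sample size resolves that small tail, he should check ε=0.001 and report support for introgression.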